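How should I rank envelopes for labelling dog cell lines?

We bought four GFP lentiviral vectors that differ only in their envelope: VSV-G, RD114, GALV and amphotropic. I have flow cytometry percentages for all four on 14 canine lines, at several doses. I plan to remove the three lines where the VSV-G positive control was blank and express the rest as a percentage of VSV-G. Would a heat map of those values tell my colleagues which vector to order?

Best answer: Look at the other three vectors in those blank lines first. A cell can resist entry through VSV-G and readily admit the same core through another envelope. If any vector reproducibly beats that line's background, measured with dose-matched envelope-free particles, keep the line. It has shown that it can report entry, and you have found a way to label it.

Skip the percentage of VSV-G too. Wherever VSV-G enters ten times less well, everything else will look ten times better.

Instead, choose an unsaturated dose and convert the GFP-positive fraction p to m = −ln(1 − p). Calculate T = (m − m_background)/v, where v is the stock volume. With equal cell numbers, plot log10(T_line/T_reference), using the same stock on one fixed susceptible line. Give VSV-G its own column, show undetected entry as an upper bound, and include T so colleagues can judge how much to order.

Mark lines that remain negative with all four as unresolved. This reasoning comes from limited evidence with VSV cores, so confirm any lone lentiviral positive by receptor knockdown.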